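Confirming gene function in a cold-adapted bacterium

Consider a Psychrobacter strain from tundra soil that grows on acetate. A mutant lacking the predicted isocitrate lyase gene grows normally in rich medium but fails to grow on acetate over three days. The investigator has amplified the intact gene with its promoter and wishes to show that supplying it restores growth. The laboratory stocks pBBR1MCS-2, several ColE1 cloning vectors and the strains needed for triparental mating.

Colonies on a transconjugant plate record two events: a plasmid entered a cell, and it was maintained as that cell divided. Mating conditions govern the first, while the second depends on the match between replicon and host. Although pBBR1MCS-2 replicates in many Proteobacteria, it can fail in Psychrobacter, leaving no true transconjugants even after efficient transfer. Supplying a replication region from a native plasmid can overcome this. ColE1 vectors are also unreliable in the genus.

The evidence for pBBR1 failure is preliminary, and results vary by laboratory for unknown reasons. In Psychrobacter sp. D2, the plain vector is usable for complementation. A vector known to replicate in your strain can therefore be kept. Otherwise, settle the matter before cloning, as follows.

1. Select a shuttle that combines a native Psychrobacter replicon with an E. coli origin, an appropriate marker and an origin of transfer. For triparental mating, pPS-BR is an option.
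2. If necessary, construct one. Amplify a Psychrobacter plasmid's replication gene together with its promoter and origin, and place it in a mobilizable backbone without damaging existing functions. Avoid near relatives of the recipient's plasmids. A replicon from a large plasmid may help with long inserts, but this single gene is short.
3. Introduce the empty shuttle into the mutant itself, and test plain pBBR1MCS-2 beside it if you hope to use that vector. Express each yield as transconjugants per recipient.
4. Interpret the plates. Growth with only the shuttle suggests that replication is the barrier. If neither gives colonies, mate the donors with a known permissive host, then review selection, restriction barriers and alternative replicons.
5. Purify transconjugants and confirm that intact plasmid can be recovered. Grow them without selection for three days, matching the acetate assay, and determine the proportion of colonies that remain resistant.
6. Insert the gene into the validated vector, and compare growth on acetate with that of the mutant carrying the empty vector.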